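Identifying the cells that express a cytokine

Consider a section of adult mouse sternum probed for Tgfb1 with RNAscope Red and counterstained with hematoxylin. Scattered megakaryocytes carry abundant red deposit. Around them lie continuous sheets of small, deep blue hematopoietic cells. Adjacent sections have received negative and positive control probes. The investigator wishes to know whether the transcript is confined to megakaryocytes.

The sheets of deep blue cells deserve the closest attention. Each is mostly nucleus, and a few red dots are easily lost against so much hematoxylin. Megakaryocytes remain conspicuous, so brightfield inspection tends to exaggerate their share of the positive cells.

Fortunately, the deposit is also fluorescent. Before declaring any cell negative, photograph the same field in brightfield and with a TRITC/Cy3 filter; a widefield microscope with a mercury lamp is sufficient. Expose for faint dots, adding a shorter exposure if megakaryocytes saturate. Superimpose the images and count fluorescent dots within brightfield outlines, omitting those on shared borders. Bone and erythrocytes autofluoresce, so diffuse signal or signal also seen in green is suspect.

Derive thresholds from the identically imaged negative control, and reserve "not detected" for cells below them in tissue with a satisfactory positive control. Masking has been described only qualitatively, so measure it for each class as the proportion of fluorescence-positive cells that brightfield missed. Report brightness apart from frequency, since the brightest population need not be the only source.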